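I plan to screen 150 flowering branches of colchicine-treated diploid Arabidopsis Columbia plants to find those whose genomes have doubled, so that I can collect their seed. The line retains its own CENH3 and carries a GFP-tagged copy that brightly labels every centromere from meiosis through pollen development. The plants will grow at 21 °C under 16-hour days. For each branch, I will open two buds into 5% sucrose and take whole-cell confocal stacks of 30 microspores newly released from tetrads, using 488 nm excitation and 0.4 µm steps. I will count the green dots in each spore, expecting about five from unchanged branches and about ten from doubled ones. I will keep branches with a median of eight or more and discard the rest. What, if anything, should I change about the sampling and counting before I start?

Diploid Arabidopsis has ten chromosomes, so its microspores should carry five centromeres and those from a tetraploid branch ten. The question is whether anything here would break that correspondence.

Replication might seem able to double the dots, but newly released microspores have not yet reached pollen mitosis, and sister centromeres stay together even after replication. Loss of signal is excluded by the stated bright labelling throughout these stages, while the native CENH3 makes serious missegregation caused by the tag unlikely.

Neighbouring centromeres can merge into one dot, which would lower counts. However, whole-cell stacks at 0.4 µm should separate most of them, and a cutoff of eight allows a typical doubled spore to lose two (10 − 2 = 8). Occasional aneuploid or unreduced spores will barely move a median of 30, and growth at 21 °C gives no reason to expect temperature-induced unreduced spores in quantity. Any branch doubled twice would pass the cutoff, but would be evident from counts well above ten.

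Colchicine also produces chimeras. A doubled epidermis over diploid inner tissue would mislead a screen based on stomata or trichomes, but microspores come from the same subepidermal layer as the egg cells, so they report on the lineage that makes the seed. A branch divided into sectors is still possible, and two buds cannot exclude it. Disagreement between the buds would expose some such cases, and the remainder would mean some diploid or triploid seed in a selected lot, a limit that counting more spores would not remove.

Nothing in the sampling or counting needs to change. Most branches should fall clearly near five or near ten, and confidence is high that those retained will mostly yield tetraploid seed. Because of possible sectoring, the only precaution is to keep each branch's seed separate and confirm ploidy in the offspring chosen to found lines.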